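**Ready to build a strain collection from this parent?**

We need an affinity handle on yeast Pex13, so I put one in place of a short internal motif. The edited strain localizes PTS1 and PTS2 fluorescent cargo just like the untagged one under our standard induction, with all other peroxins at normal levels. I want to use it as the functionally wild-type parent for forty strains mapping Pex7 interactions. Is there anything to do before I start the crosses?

**Best answer:** The natural first move is to confirm growth on oleate and start crossing. However, growth and imaging can both pass because cells have Pex7 to spare. If losing that motif stalls the carrier's return, all forty strains could give you interactions of stuck Pex7.

Challenge the parent first. In edited and unedited cells, turn down Pex7 translation with a tetracycline-responsive riboswitch ahead of the start codon. Seek a roughly tenfold drop, equal in both by immunoblot, at which unedited cells still import properly. There is little precedent beyond one motif, so tune the dose yourself. Then quantify each reporter's organelle-to-cytosol signal. A PTS2 deficit that emerges only now, with PTS1 intact, means your edit impairs transport when carrier is limiting.

Next, check Pex7 at its normal abundance, since that is what your pull-downs will sample. After a 2,000g clearing spin, measure the fraction that sediments at 20,000g. An excess in edited cells suggests trapping.

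If either test shows a defect, move the handle and retest before building the collection.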